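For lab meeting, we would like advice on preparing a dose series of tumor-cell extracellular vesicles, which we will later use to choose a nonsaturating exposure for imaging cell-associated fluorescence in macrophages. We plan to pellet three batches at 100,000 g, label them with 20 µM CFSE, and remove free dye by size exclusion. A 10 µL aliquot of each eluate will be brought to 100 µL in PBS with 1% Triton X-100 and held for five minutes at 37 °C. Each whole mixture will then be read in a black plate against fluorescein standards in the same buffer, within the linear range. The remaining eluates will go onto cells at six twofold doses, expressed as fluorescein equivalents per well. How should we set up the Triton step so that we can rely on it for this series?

Our first concern is whether there is enough detergent. Adding 90 µL of 1% Triton supplies about 0.9 mg, which at 625 g/mol is 1.4 µmol, or roughly 9 × 10¹⁷ molecules. If we assume 10¹⁰ vesicles per aliquot and 10⁵ lipids per vesicle, we have 10¹⁵ lipids, giving about 900 detergent molecules per lipid. Tenfold more material would still leave a large excess, and the final 0.9% is far above the critical micelle concentration of about 0.015%.

Could resistant membrane fragments spoil the reading? They matter most in cold extractions, or when insoluble material is spun out. We are working at 37 °C and reading the whole mixture, so any dye on fragments stays in the well.

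Triton could alter fluorescence, and fluorescein is sensitive to pH, but the standards share the buffer and we are within the linear range. Protein-bound dye may remain somewhat dimmer than free fluorescein, and any dye still carrying its acetates will be dark. Those effects would matter if we were counting dye molecules or vesicles, but fluorescein equivalents claim neither.

How large an error would change our choice? Six twofold doses span 2⁵, or 32-fold, and their spacing within a batch is fixed by dilution. A bias shared by all batches merely relabels the axis. Even an assumed 20% discrepancy between batches is small beside a twofold step. It would need to approach twofold to shift us by a whole dose, which seems unlikely with identical handling and this much detergent. The cells receive untreated eluate, so Triton cannot affect them.

We should keep the Triton step exactly as written. We can be quite confident that it will give a reproducible enough dose scale for choosing a nonsaturating exposure.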